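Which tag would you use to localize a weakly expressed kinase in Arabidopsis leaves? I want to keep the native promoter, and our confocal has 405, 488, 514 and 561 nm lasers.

I'd use mNeonGreen, excited at 514 nm and collected at about 520 to 560 nm. It is monomeric and brighter than EGFP, and that line generally excites less leaf autofluorescence than 488 nm. mVenus or mCitrine is nearly as good if you already have the vectors, and better if you plan pull-downs, since standard anti-GFP reagents don't recognize mNeonGreen. Choose mScarlet-I at 561 nm if you need to cross into GFP marker lines or expect an acidic compartment.

Make a genomic fusion with the introns, about 2 to 3 kb of upstream sequence and ideally the native terminator, using a flexible linker of around ten residues. Tag the C terminus by default, because many kinases have an N-terminal signal peptide, transit peptide or lipidation site. If the C terminus carries a targeting motif, use the N terminus or an internal loop. Transform the knockout if you have one, so that rescue of any phenotype shows the fusion works. Screen about 20 T1 plants and keep three independent lines.

Start with the abaxial epidermis of young leaves, where chlorophyll interferes least. Use a high-NA water objective, your most sensitive detector, a pinhole of 1.5 to 2 Airy units and four to eight line averages. Always image wild type at identical settings, and handle leaves gently, because damaged cells and guard cell walls can look convincingly positive. Infiltrating the leaf with water or mounting it in perfluorodecalin sharpens the image by filling the air spaces.

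If you see nothing, check seedling root tips, provided the gene is expressed there, and blot for the full-length fusion, enriching by immunoprecipitation if needed. If it is present but too dim, move to a triple tag such as 3xYPet and recheck rescue. A UBQ10-driven version is the last resort, with the caveat that overexpression can shift localization. Building it alongside the native construct now could save you months.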